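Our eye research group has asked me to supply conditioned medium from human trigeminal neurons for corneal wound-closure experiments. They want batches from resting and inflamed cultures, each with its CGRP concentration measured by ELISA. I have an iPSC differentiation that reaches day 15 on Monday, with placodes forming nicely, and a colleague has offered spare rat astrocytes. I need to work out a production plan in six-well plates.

What they really need from me is a difference in CGRP between resting and stimulated medium. Hand-picked placodes would give a cleaner source, but the neurons would mature without CGRP. The astrocytes wouldn't solve that: they bring back expression and resting secretion while leaving soup-evoked release absent. The culture's own flat cells appear to provide what peptidergic neurons need, so keeping them is my priority.

On Monday I'll first coat the plates with Matrigel. Next I'll detach everything with Accutase, checking under the microscope until gentle pipetting gives single cells. Leaving the dishes as they are would only let them overgrow.

I'll suspend the cells in medium supplemented with N2, B27 lacking vitamin A, BDNF at 20 ng/mL, ascorbic acid at 0.2 mM and forskolin at 2 µM. The combination of Matrigel and forskolin should help survival. Counting every cell type, I need 200,000 per cm², or 1.92 million for a 9.6 cm² well. Then I wait until at least day 55, with no sorting or antimitotics.

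This hasn't been tested widely, so spare wells must show that it works here. I'll look for CGRP in most cells carrying a neuronal marker, and for release after four hours in 80 mM KCl. I'll also check that evoked release falls with 10 µM sumatriptan, applied for an hour beforehand and throughout stimulation.

For collection, wells get inflammatory soup or vehicle for 24 hours. Dividing the first ELISA value by the second should give somewhere around three to five. Forskolin drives release too, so both get the same amount.

Finally, I'll tell the eye group that the medium contains products of the flat cells as well as leftover soup. They will need cell-free medium controls and CGRP blockade before crediting any healing to CGRP.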